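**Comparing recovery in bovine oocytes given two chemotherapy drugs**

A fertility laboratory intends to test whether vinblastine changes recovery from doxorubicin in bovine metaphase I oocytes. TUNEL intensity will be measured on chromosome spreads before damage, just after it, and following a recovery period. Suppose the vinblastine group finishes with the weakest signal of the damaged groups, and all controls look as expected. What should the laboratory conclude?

**Possible cause:** Breaks may be going undetected. In mouse metaphase I oocytes recovering from etoposide, nocodazole deepens the fall in TUNEL while substantial damage persists. Whether bovine oocytes do this with these drugs is not established. Good controls do not exclude it, because the mouse effect spares undamaged and freshly damaged samples.

**Check:** Run TUNEL and an alkaline comet assay on oocytes from a single batch. Give each assay undamaged, freshly damaged and recovered groups, both with and without vinblastine. For every replicate and condition, calculate the proportion of signal that persists as (recovered − undamaged)/(freshly damaged − undamaged). Include a neutral comet if the report will specify double-strand breaks, because alkaline tails also reflect other lesions.

**Action:** Where the assays rank the groups alike, retain TUNEL for this treatment, and report better repair if the comets confirm less remaining damage. Where vinblastine weakens TUNEL but leaves tails at least as long, use the comet result and report that vinblastine did not improve recovery.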